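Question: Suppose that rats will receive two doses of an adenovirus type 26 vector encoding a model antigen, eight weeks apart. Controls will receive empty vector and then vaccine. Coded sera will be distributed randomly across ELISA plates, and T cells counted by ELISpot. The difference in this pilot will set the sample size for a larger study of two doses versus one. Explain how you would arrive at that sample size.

Model answer: Plate variation might seem the chief threat to the estimate, but random placement keeps it from systematically favoring either group.

The calculation also assumes that animals pretreated with a bare carrier are equivalent to untreated ones. Carriers provoke immunity of their own, which can diminish whatever they deliver next. If that happens here, the controls will fall below true single-dose rats, the difference will be inflated, and the larger study will be too small. Doubling the assumed difference cuts the calculated number to about a quarter.

For adenovirus type 5 in mice, an empty first dose usually suppresses later antibody and CD8 responses to the insert, although antibodies occasionally increase, as with fiber-displayed epitopes. Findings are inconsistent across labs, and another serotype in rats must be tested directly.

I would therefore extend the pilot to four matched arms: vaccine twice (A), buffer then vaccine (B), empty vector then vaccine (C), and buffer twice (D). Since C may not be neutral, I would estimate C − B with two-sided confidence intervals, separately for antibodies, T cells and any protection endpoint. The sample size should come from A − B on the log scale and the variability in those two arms, allowing for the pilot's uncertainty.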